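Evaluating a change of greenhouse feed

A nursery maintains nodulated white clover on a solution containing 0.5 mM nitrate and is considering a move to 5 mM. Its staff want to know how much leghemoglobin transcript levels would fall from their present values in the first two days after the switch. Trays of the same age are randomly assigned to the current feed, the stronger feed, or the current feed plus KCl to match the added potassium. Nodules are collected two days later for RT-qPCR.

Relative expression always describes a departure from whatever the control received. This causes trouble when plants on 0.5 mM nitrate stand in for plants given none, because that dose can repress leghemoglobin while still allowing nodulation. Measuring the entire nitrate response requires plants raised without it.

The nursery, however, is asking about a rise from its present feed. Any repression caused by that feed belongs to the starting condition, so the existing control is the right one and the ordinary calculation applies.

For each gene, correct the quantities for amplification efficiency and divide by the geometric mean of two references that hold steady across the trays. Confirm that the KCl trays behave like those on the current feed. Then divide mean expression at 0.5 mM by mean expression at 5 mM, estimating uncertainty from the replicate trays. No further group or adjustment is needed.

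Label the result as fold repression between 0.5 and 5 mM nitrate. Conclusions about leghemoglobin protein or nitrogen fixation would require separate measurements.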